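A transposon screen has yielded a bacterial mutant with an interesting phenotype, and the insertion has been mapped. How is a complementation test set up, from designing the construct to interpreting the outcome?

Put an intact copy of the gene back into the mutant and ask whether the wild-type phenotype returns.

- Clone the gene with its ribosome binding site and native promoter (usually within 300 bp upstream), or use an inducible promoter if it sits inside an operon.
- Use a low-copy plasmid, or single-copy integration if dosage matters, with a marker different from the transposon's. Sequence the construct.
- Assay three purified clones alongside wild type and mutant, both carrying empty vector.

Full rescue usually shows that losing this gene caused the phenotype. If operon genes lie downstream, check their expression (RT-qPCR) and the locus (PCR) in the rescued clones, since the plasmid may recombine there and restore them too. Partial rescue suggests unsuitable expression or polarity on downstream genes. If there is no rescue, check expression, then add the downstream genes. If that fails too, remake the mutation in a clean background to test for an unrelated second mutation.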